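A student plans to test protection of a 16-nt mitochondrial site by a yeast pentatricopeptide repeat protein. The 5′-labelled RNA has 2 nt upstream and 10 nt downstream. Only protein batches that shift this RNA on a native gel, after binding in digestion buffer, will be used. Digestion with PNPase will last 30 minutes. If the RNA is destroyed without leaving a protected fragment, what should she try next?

Model answer: Inactive protein would be most people's first thought, but the gel shift requirement excludes it.

More telling is that the assay rewards only a protein that can both occupy its site and halt a working enzyme. When success takes two abilities, lacking either gives the same blank. Thus a DNA-binding protein fused to a nuclease can leave no cuts if the linker is short, probably because the nuclease cannot reach the DNA.

In this experiment the second ability is resisting PNPase once it has loaded on the downstream 10 nt. The student might conclude that the protein offers no protection, when it could still shield an RNA end.

A 3′ tail can let PNPase pass through a short bound site, and for one yeast protein as little as 8 nt appears to permit this. Displacement is the probable explanation, but it is unproven and other laboratories' findings are mixed, so she should test the idea.

Beside the original, she should digest an RNA ending 0–1 nt after the site, with a 3′ hydroxyl. She should score full-length survival against a protein-only lane, expecting no size shift. Protection, even if partial, should increase with dose and fail with BSA or nonbinding RNA. To locate the boundary, she should separately try Dis3 on RNA with about 9 nt upstream and 12 nt downstream.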